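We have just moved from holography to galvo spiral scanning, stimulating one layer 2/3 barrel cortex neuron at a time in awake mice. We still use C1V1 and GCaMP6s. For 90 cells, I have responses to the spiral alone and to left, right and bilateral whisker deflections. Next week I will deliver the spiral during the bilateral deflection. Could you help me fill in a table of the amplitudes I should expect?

Give the table separate rows by tuning. Touch recruits inhibition however you steer the beam, but the net loss falls on untuned and ipsilateral-preferring cells. Discounting everyone would underestimate your well-driven cells, and simple addition would overestimate the rest.

1. Find each cell's side preference from the area under the ROC curve (AUC) for left versus right trials. Score responsiveness as 2 × AUC − 1, this time comparing deflections with blanks.

2. Average the spiral response, P, and the bilateral response, S, within each class.

3. Enter P + S for strongly responsive, contralateral-preferring cells, with nothing deducted. If P is 0.35 and S is 0.25, enter 0.60 ΔF/F.

4. Enter P + S − D for the others, starting with D = 0.1. A touch-silent group with the same P gets 0.25, which is less than the spiral alone gives.

That starting value has limited support and may differ with single-cell spirals. Interleave spiral, touch, combined and blank trials on your first day, measure the combined response C, and recalculate each class's D as P + S − C.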